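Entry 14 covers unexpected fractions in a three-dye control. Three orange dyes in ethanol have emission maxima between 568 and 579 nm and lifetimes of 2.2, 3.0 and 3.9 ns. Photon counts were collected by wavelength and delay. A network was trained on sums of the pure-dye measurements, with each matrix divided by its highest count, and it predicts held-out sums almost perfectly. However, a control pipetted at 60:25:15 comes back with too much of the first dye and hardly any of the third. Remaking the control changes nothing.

The likely cause is the single scale factor. It leaves small spectral differences in the input, and the network appears to favor these over subtler differences in decay. Real solutions depart slightly from summed spectra, and the departure is credited to whichever dye it resembles. Errors can reach ten percentage points or more. Held-out sums contain no such departures, so they look fine. Changing the architecture or fitting the full matrix linearly is unlikely to help.

To correct this, rebuild the inputs as follows. Steps 4 and 5 are the essential changes.

1. Remove background and start each decay at its peak. For these lifetimes, use a 10 ns window with 100 ps and 1 nm bins.
2. Obtain P_k by dividing each pure measurement by its concentration, at equal exposure. Preserve relative brightness, and confirm that all references were measured in ethanol too.
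3. Generate M = Σ f_k P_k over the full range of fractions, varying the replicates. Scaling channels before this step corrupts the labels.
4. Exclude weak channels, which would become amplified noise. Set one fixed mask where fitted lifetimes begin to disagree widely among replicates.
5. Bring every remaining decay to the same height with X(λ,t) = M(λ,t)/A(λ). Here A is a smooth polynomial through that matrix's own channel maxima. Check that all decays begin near 1.
6. Flatten X and retrain. Apply the same cropping, mask and scaling procedure to measured samples.

Verify the repair by running the old and new models on several pipetted controls, since this remedy has had only limited testing. Overlay each control's spectrum and per-channel lifetimes on its synthetic counterpart. Matching lifetimes with mismatched spectra support the diagnosis. Brightness-corrected lifetime phasors provide a further check.

Do not apply this repair to dyes with clearly separated spectra or similar lifetimes, where spectral information should be retained.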